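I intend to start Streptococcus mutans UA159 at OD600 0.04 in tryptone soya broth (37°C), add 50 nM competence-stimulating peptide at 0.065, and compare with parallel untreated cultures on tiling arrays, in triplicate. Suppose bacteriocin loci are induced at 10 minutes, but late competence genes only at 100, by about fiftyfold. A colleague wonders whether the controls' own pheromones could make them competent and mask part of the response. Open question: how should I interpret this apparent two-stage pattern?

I notice that the familiar peptide-induction experiment comes from pneumococcus, where ComE directly activates the competence sigma factor gene and late genes follow within minutes. S. mutans lacks that direct wiring. Its ComE activates bacteriocin promoters, while sigX depends on ComRS, which responds indirectly and slowly. A long lag therefore makes sense.

Could the controls be inducing themselves? To hide an early competence response, they would need to be strongly activated already at OD600 0.065, which is unlikely in such dilute cultures. Peptide-rich broth also suppresses signalling by extracellular XIP, the ComS-derived pheromone. Some endogenous signalling by 100 minutes could trim the ratios, but a fiftyfold difference shows that the controls remain far below the treated cultures.

The pneumococcal approach also relies on nearly all cells responding together, whereas in rich medium only a fraction of S. mutans cells typically activate sigX. That affects the magnitude I infer, but leaves the order intact.

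I would read the pattern as a real two-stage response: rapid, direct ComDE induction of bacteriocins, followed by delayed ComRS–SigX induction of competence. Fiftyfold is a population average, probably larger in responding cells, and those two samples place the onset somewhere between 10 and 100 minutes.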